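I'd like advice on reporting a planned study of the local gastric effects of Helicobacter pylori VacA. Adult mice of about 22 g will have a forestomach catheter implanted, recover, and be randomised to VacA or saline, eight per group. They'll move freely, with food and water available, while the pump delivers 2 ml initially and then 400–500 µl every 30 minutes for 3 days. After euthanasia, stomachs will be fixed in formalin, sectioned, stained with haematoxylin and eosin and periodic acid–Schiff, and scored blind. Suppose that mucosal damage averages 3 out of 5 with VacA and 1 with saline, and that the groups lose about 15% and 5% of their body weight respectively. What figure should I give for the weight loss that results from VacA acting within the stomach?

Let's start with the subtraction: 15% minus 5% gives 10 percentage points, about 2.2 g. Randomisation lets us attribute that to receiving VacA under this regimen. To attribute it to action within the stomach, we also need the exposure to be largely confined there.

So we put the volumes beside the animal. A mouse stomach comfortably holds roughly 0.4–0.5 ml. The initial 2 ml is four or five times that, about 90 ml/kg. We then add another stomachful 48 times a day, making 19–24 ml daily, roughly the mouse's own weight and several times its normal drinking. That fluid must go somewhere, and most will pass quickly into the intestine. VacA can act on intestinal epithelium and immune cells too, so impaired absorption, fluid loss or systemic illness could contribute to the weight loss. With this throughput, exposure beyond the stomach is substantial, and stomach sections cannot show its consequences.

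Could fluid also go upwards? Mice cannot vomit and have a strong barrier to reflux, so the pylorus is the main exit. But a 2 ml load could force fluid into the oesophagus, with possible aspiration, or injure the stomach by distension. Saline controls share the volume and salt load, which may explain some of their 5% loss. They do not share the effects of toxin at other sites, so subtraction cannot remove those. Nor does the damage score of 3 against 1 tell us how much weight the gastric lesions cost.

We therefore cannot give a figure for weight loss caused within the stomach. We can report 10 percentage points of excess loss, with its confidence interval, after high-volume intragastric VacA infusion, with the site of action undetermined. Before running this, we should revise the volumes with the veterinarian to well below stomach capacity, drop the 2 ml load, and plan to record food intake and examine the intestine, oesophagus and lungs.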